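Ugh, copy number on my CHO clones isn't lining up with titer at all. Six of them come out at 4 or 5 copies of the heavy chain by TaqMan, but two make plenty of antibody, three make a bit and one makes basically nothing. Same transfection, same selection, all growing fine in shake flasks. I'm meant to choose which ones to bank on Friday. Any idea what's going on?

This is normal for CHO, especially with random integration. Copy number predicts titer poorly, so choose on productivity and stability. The likely causes, in order, are:

1. The copies landed in different chromatin, or some have been silenced. Four or five copies often sit in one tandem array and can shut down together. Heavy and light chain mRNA will usually both be low, and the practical fix is to choose another clone.
2. Light chain is limiting or missing. Your TaqMan doesn't see it, and heavy chain is poorly secreted without it. Look for good heavy chain mRNA with little light chain, particularly in the nonproducer. Adding light chain can rescue this, but means recloning.
3. Some copies are truncated or rearranged, yet still contain your short amplicon. PCR across the whole cassette can reveal this, but such clones aren't worth repairing.
4. Folding or secretion is limiting. Both transcripts will look fine, with antibody accumulating inside the cells.

Before Friday, seed all six at the same density, around 0.3 to 0.5 million cells/mL, and measure titer and viable counts over three days. Divide the titer gain by the integral of viable cell density to get pg/cell/day. If time is too short, use counts and titers from your last passage. RT-qPCR for both chains is the quickest way to separate the causes, but your decision needn't wait for it.

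I'd bank both high producers, at 10 to 20 vials each with about 10 million cells per vial, from log-phase cultures above 95% viability. Freeze a few vials of the best middling clone as insurance and drop the nonproducer. Test for mycoplasma and do a trial thaw.

Hold off on naming a lead until you have compared fed-batch titer, aggregation and stability over about 60 generations, with and without selection, because today's best clone can fade. If both fade, screen more clones from the original pool.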